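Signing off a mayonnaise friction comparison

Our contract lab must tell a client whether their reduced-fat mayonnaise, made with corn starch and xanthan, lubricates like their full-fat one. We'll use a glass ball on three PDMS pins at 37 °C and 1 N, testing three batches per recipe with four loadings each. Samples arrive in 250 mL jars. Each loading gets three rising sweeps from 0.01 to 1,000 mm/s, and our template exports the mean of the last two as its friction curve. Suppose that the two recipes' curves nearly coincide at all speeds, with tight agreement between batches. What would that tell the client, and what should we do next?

Three batches with four loadings each should reveal a meaningful difference, and a 250 mL jar supplies fresh material for every loading. Glass on PDMS at 37 °C and 1 N is a reasonable soft contact. So replication and geometry don't trouble me much. What I need to know is what is in that contact when the exported data are collected.

By the second sweep, the sample has already been rubbed through the whole speed range, up to a metre per second, while warm. Discarding the first sweep makes sense for a stable fluid, where it mostly reflects running-in. Mayonnaise, however, can change irreversibly. Droplets can coalesce and coat the hydrophobic PDMS with oil, while swollen starch can be broken down or squeezed out. Xanthan's shear thinning largely reverses, but coalescence doesn't. Even the reduced-fat recipe probably has enough oil to coat three small contacts.

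Both recipes could therefore converge on a similar oil-lubricated state despite behaving differently when fresh. Tight batch agreement wouldn't expose that, because every loading gets the same treatment. Overlap at all speeds doesn't settle it either, since even the slowest exported points follow a complete fast sweep. Yet someone eating mayonnaise starts with the intact emulsion.

The first sweeps bear directly on this and should already be in the raw files. Their lowest speeds may contain start-up transients, but running-in is common to both recipes, and replication lets me judge a consistent separation against the scatter. Saliva would also attack the starch, although that concerns mouthfeel, which goes beyond this instrumental comparison.

The overlap shows similar lubrication after heavy shearing. There is a real, unproven risk that this hides a difference between the fresh products. Before signing off, I will export the first sweeps and base the verdict on their comparison against batch variation, reporting the later sweeps separately as presheared. The report will describe friction without saliva and make no mouthfeel claim.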